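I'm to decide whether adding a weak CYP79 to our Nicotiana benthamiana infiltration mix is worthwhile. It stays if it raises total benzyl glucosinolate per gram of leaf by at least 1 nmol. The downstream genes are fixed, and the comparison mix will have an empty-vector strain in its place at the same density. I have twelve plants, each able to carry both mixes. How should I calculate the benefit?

Unequal bacterial loads would be the usual objection, but the empty-vector strain evens those out.

The natural calculation is candidate minus control, which gives me pause so close to background. An active CYP79 can suppress the leaf's own contribution, perhaps through competition, so that difference may understate what the enzyme makes. This misleads anyone who needs to assign product to its source, as when identifying substrates.

My criterion, though, is the change in the total. If the enzyme makes 1.5 nmol/g and the host's share drops by 1, we harvest just 0.5 more, and subtraction correctly says so. Any suppression is part of the effect I'm being asked to measure.

I'll put the mixes on randomly assigned halves of one leaf per plant, subtract control from candidate, and compare the mean difference and its confidence interval with 1 nmol/g.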